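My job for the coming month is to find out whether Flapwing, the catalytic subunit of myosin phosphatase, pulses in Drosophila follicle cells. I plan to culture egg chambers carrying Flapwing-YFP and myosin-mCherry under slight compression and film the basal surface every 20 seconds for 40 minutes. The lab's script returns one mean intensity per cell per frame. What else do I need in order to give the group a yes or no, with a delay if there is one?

The script alone would hand me a false no. This phosphatase oscillates at the myosin patch while its mean across the basal surface stays almost level. I think the best explanation is that other parts of the surface dim as the patch brightens, although the patch might just take a little from the cytoplasm, with which Flapwing does exchange. Both accounts call for the same thing, which is a trace from the patch itself.

1. I'll keep the script's means for both channels as my comparison.

2. For a first attempt at placement, I'll align each cell on its centroid, average mCherry over time, and fit a square within the half-maximum contour of the brightest medial patch.

3. I'll lock that square to the cell and read both channels from it. Repeating with smaller and larger squares will tell me whether my answer hangs on the size.

4. I'll correct each trace for bleaching and divide by its mean. The first autocorrelation peak after zero gives the period, which should match between the two proteins in the square.

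5. I'll find the τ that maximizes corr[myosin(t), Flapwing(t + τ)]. Positive τ means Flapwing follows. I expect roughly a minute, or three of my frames.

6. I need movies of an inert fluorophore, analyzed identically, to see what contraction and focus changes do by themselves. I also need to compare the YFP pattern with antibody staining at different stages of the pulse.

7. I'll sum the signal inside the patch and over the remaining basal surface. If the remainder loses about what the patch gains, I can write "redistribution". Otherwise I'll write "local enrichment".

I'll add the square to the script before I start imaging, and the answer I give the group will rest on that trace, with the cell mean drawn beneath it.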